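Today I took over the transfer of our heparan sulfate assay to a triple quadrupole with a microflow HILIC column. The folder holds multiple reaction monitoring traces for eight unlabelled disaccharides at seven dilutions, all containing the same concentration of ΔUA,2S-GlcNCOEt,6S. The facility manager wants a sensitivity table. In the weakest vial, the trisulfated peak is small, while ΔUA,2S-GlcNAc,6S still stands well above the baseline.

Ranking by signal-to-noise could award my best detection limit to my worst analyte. That persistent peak might come from the closely related internal standard, setting a higher floor than sulfate loss sets for the trisulfated species. Changing instruments would not remove an impurity identical to the analyte.

I will run the spike by itself, repeatedly and at several strengths, watching the ΔUA,2S-GlcNAc,6S transitions. If they track it, I will lower the spike while preserving precision and recalibrate. My table will list 3.3s/slope, taking s as the standard deviation of spiked-blank area ratios, confirmed with weak standards.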